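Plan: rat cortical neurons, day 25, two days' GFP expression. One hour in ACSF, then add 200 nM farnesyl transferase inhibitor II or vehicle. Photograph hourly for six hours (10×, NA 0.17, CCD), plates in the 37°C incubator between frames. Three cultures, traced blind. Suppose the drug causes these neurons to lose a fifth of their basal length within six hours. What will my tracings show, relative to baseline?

I first wonder whether the handling could shorten dendrites by itself. Seven brief exposures at low magnification deliver little light, and the plates spend nearly all their time at 37°C. Seven hours in ACSF is a mild stress, but with glucose and buffering suited to the incubator, mature dendritic shafts should hold. Handling would have to remove a sizeable fraction of the arbor to rival the drug, which seems unlikely, and the vehicle plates would reveal it.

Then I ask whether I can see the loss. At NA 0.17, resolution for green emission is roughly 2 µm. That blurs spines and tightly bundled branches, but a dendrite thinner than this still appears as a fluorescent line. A fifth of a basal arbor amounts to roughly hundreds of micrometres, well above my uncertainty in locating tips. Two days of GFP expression should fill the branches adequately, and comparing each neuron with itself removes differences in starting size.

I expect my tracings to show the loss, with treated neurons falling to roughly 80% of baseline basal length by six hours, while vehicle neurons stay near 100%. Any small drift in the vehicle group is the background against which I should measure the drug effect.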